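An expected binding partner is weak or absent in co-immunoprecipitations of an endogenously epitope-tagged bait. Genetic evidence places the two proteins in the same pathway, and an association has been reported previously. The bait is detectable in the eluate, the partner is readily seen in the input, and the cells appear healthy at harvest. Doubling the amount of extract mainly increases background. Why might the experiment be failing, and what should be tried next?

Most likely the complex is dissociating during lysis or washing. Try a concentrated lysate in 100 mM salt, 0.1% NP-40 and 10% glycerol, with protease and phosphatase inhibitors. Bind to magnetic beads for an hour at 4°C and wash three times quickly. In parallel, crosslink cells with 1 mM DSP in PBS for 30 minutes, quench with Tris, and elute in reducing sample buffer. Include an untagged control for both. Recovery only after crosslinking points to a labile association.

Next, the proteins may associate only in a particular cell cycle stage, signalling state or compartment. Match the published conditions and harvest when the pathway is active. Blot the pellet too, and if much of the bait is there, try Benzonase for chromatin proteins or digitonin for membrane proteins.

Third, the tag may obstruct binding, or be buried in the complex so that you capture only free bait. Immunoprecipitate the partner instead. If that brings down the bait, suspect a buried epitope, whereas recovery of only untagged bait implicates interference. Moving the tag to the other end can fix either. If most bait remains unbound, also try more antibody beads.

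Should these fail, use TurboID or proximity ligation to test for proximity in cells, since sharing a pathway does not require a stable complex.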